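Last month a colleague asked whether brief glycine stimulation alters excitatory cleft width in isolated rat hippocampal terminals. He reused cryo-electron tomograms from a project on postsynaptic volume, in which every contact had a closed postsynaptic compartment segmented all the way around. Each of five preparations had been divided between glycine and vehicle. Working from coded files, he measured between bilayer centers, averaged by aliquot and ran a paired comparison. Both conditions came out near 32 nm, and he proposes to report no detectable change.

His analysis is appropriate. The thing to ask of isolated terminals is whether some retain only an open patch of postsynaptic membrane. Such contacts can have clefts nearly a third wider than intact ones, so a shift in their abundance can create or conceal a treatment effect. Here, every postsynaptic compartment had already been traced and was closed. The open fraction is zero in both conditions, and further sorting would change nothing.

The remaining choices are also sound. Dividing each preparation matches the conditions for tissue and isolation history, coding the files guards against biased placement of measurements, and pairing aliquot means avoids treating individual synapses as independent experiments. Because he used the same landmark throughout, its offset cancels in the difference.

He should go ahead and report the five paired differences, their mean and its confidence interval, which will show how large a change could have escaped detection. His statement that glycine produced no detectable change in these terminals can stand.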